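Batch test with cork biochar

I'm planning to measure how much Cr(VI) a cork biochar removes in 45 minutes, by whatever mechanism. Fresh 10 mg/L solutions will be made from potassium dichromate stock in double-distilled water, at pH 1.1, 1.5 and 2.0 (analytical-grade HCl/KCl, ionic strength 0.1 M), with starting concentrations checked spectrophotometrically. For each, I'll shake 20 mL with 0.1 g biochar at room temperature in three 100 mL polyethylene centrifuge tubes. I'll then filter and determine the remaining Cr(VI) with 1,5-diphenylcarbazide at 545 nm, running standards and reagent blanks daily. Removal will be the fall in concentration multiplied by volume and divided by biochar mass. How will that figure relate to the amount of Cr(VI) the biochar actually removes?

Each tube starts with 0.2 mg of Cr(VI), so the question is whether any of it can disappear without the char's help. At this dilution and acidity it is mainly hydrogen chromate, which is a strong oxidant but needs something to reduce it. Chloride won't do so here: the chromium couple is at roughly 1.1–1.2 V, while oxidising 0.1 M chloride takes about 1.4 V. Double-distilled water and analytical-grade reagents offer very little reductant, and polyethylene is effectively inert over 45 minutes. Even a 5% loss would need about 30 micromolar of one-electron reductant, far more than those materials should supply.

Once the char is added, chromium can adsorb as Cr(VI), be reduced and retained, or be reduced and released as Cr(III). Diphenylcarbazide sees none of those fractions, and all three count as removal under your definition. At filtration, liquid left in the wet char has essentially the same concentration as the filtrate, so incomplete recovery doesn't bias the calculation, and an inert filter should retain very little.

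Dissolved char material could pass the filter and add colour or continue reducing Cr(VI). However, little coloured material dissolves at this pH, and the assay is very sensitive, at roughly 0.8 absorbance per mg/L. Even 0.02 of stray absorbance in undiluted filtrate is worth only about 0.005 mg/g. Most of the reducing capacity stays with the solid, so prompt measurement keeps further loss small.

Your figure should therefore match the Cr(VI) the biochar actually removes in 45 minutes, within ordinary analytical error, at all three pH values. It represents adsorption plus reduction, so it may exceed the chromium held on the solid. The most you can observe is 2 mg/g, and a result at that ceiling would correctly show that the char removed everything supplied, although its capacity could be higher.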